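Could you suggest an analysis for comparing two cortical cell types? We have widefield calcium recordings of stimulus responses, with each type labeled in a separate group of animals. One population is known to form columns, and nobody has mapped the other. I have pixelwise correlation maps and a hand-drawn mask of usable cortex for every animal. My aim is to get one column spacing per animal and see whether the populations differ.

You need to establish that the unmapped population has a spacing before comparing it. The standard wavelet fit returns a wavelength even when nothing repeats. If those cells are broadly coactive, the fit can respond to the mask's boundary and give believable values that agree across similarly masked animals.

Begin by viewing the maps with a broad filter, for example 0.05–3.2 mm, because a tight passband can manufacture ripples. Look for recurring patches and for correlation that falls and then recovers with distance.

Next, fit Morlet wavelets to maps from a grid of seeds. Use k = 7, 24 orientations and 0.005 mm increments spanning the expected spacing. Average the winning local wavelengths within each animal.

Now run the decisive control. Replace everything inside each animal's mask with one constant correlation and repeat the identical fit. This gives the wavelength your analysis produces without columns. It can land close to a real spacing, and it depends on your masks and code, so you cannot borrow it. If your code removes the mean, use a smooth, nonperiodic falloff with matched noise.

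For each animal, calculate d = real wavelength − control wavelength. Test these paired differences within each cell type. Report both wavelengths and the 95% interval, mean(d) ± t × SD(d)/√n, where n counts animals and t has n − 1 degrees of freedom. Also refit clearly columnar maps through the new population's masks to confirm that those masks preserve a known spacing.

Compare the populations' spacings only if both have recurring patches and differ from their controls. Otherwise, state that spacing could not be established for the failing population's evoked responses. Modules might still be obscured, share the control wavelength or appear in spontaneous activity. Two-photon imaging can clarify the cellular picture, since strong correlations both below 100 µm and at 300–400 µm point to widespread coactivation.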